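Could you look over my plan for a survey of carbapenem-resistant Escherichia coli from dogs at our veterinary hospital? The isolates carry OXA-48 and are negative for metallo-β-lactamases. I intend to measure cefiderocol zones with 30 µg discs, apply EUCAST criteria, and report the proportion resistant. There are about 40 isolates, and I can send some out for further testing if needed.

Get MICs before counting any isolate as resistant. In NDM- and VIM-producing Enterobacterales, cefiderocol discs can show resistance that commercial microdilution does not confirm, even below the area of technical uncertainty. Whether OXA-48 producers behave this way is not established, so take the precaution.

Accept clearly susceptible zones. Send every isolate with an uncertain or resistant zone for iron-depleted broth microdilution, and hold its result meanwhile. Count MICs above 2 mg/L as resistant, subject to current EUCAST breakpoints, then divide that count by all isolates tested and state your method.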